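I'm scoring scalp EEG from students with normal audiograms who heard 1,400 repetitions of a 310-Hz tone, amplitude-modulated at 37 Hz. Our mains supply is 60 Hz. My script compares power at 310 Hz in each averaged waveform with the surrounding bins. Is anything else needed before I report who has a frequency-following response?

Yes, add 273 and 347 Hz for every student. These sidebands, 310 ± 37 Hz, are part of your sound, and both avoid mains harmonics. A healthy listener can respond detectably at one while showing nothing at 310 Hz, and your script would overlook that person.

Divide the power at each of the three frequencies by the mean of 20 neighboring bins free of mains and other responses. Count a response if any ratio exceeds 4.54, the F(2, 40) cutoff at 0.05/3. Report "not detected" only when all three fail.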